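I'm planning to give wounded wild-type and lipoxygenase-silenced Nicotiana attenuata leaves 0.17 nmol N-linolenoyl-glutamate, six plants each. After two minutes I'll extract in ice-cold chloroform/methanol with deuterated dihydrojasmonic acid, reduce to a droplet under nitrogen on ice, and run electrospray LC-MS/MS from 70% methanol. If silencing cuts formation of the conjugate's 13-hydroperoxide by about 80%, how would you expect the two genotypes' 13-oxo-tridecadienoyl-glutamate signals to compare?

Lipoxygenase adds oxygen at carbon 13 of the linolenoyl chain, and cleavage next to that carbon leaves the thirteen-carbon aldehyde still attached to glutamate. So the aldehyde is downstream of the hydroperoxide, and with a small dose and only two minutes, its formation should largely follow hydroperoxide supply.

Hydroperoxides are fragile, though, so could some aldehyde form in your tube or in the electrospray source instead of on the leaf? Cold extraction and evaporation under nitrogen, stopping short of dryness, should limit breakdown. Anything made in the source would appear at the hydroperoxide's retention time, and the shorter, more polar aldehyde should elute earlier on a reversed-phase column. More to the point, breakdown still needs the hydroperoxide, and the silenced extracts would have about a fifth as much. To erase the difference, they would have to convert it roughly five times as efficiently despite identical handling, and I see no reason for that. Breakdown could add to the absolute amounts while leaving the ratio much the same.

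I'd therefore expect a clearly lower 13-oxo-tridecadienoyl-glutamate signal in the silenced leaves, roughly 20% of wild type after normalising to the deuterated standard. The drop needn't be exactly 80%, since cleavage may not be strictly proportional to supply, but six plants per genotype should comfortably reveal a difference of that size.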